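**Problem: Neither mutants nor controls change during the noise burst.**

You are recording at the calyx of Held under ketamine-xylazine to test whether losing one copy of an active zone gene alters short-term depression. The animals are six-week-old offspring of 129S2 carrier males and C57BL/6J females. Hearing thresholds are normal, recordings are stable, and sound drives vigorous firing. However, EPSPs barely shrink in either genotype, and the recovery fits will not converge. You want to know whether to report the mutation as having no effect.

The parents' strains are the clue: these mice are 129S2 × C57BL/6J hybrids, whose principal neurons fire at least twice as fast in silence as those of C57BL/6J. That activity probably depresses the synapse before the burst begins, leaving little further decline and little recovery to fit. With flat controls, you cannot rule out an effect of the mutation.

**Confirm it.** Count each cell's spikes before sound onset. Divide the mean maximum EPSP slope in the final 50 ms of sound by its pre-sound value, and plot that ratio against spontaneous rate. Look for fast cells clustered near one.

**Fix it.** Backcross the allele onto C57BL/6J and record littermates at 30–60 days, after checking auditory brainstem responses. Compare genotypes separately below and above 20 Hz, verifying that spontaneous and evoked rates match. Only a third to a half of cells will be quiet, but quiet controls should drop to roughly 60% of baseline.

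The strain evidence is thin and covers just this cross, so try a few wild-type C57BL/6J mice before committing to the breeding.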